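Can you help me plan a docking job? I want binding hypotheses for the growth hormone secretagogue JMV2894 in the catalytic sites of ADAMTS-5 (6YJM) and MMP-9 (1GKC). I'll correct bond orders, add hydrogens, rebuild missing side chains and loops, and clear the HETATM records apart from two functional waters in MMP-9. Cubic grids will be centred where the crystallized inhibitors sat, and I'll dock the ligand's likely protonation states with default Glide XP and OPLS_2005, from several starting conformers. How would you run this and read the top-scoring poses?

I'll start with what remains in each pocket after preparation. ADAMTS-5 and MMP-9 are zinc metalloproteases, and their metal ions are stored as HETATM records. Clearing everything except two waters therefore deletes the catalytic zinc, along with the structural metals.

Would that matter much? Both crystallized inhibitors coordinate that zinc, so the grids would be centred beside an artificial hole, lined by three histidines and missing a divalent cation. Glide would still return plausible scores, but it couldn't reward metal coordination, and it might put a protonated amine where zinc would repel it. Extra conformers can't repair that.

My smaller concern is the flexibility of JMV2894 against a rigid receptor, especially around the S1′ pocket. That could reorder close poses, so I'd favour recurring clusters over a single winner.

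As written, I wouldn't interpret the top poses at all. I'd rebuild the receptors, removing inhibitors and additives while keeping zinc, calcium and the chosen waters. I'd assign Zn²⁺, leave the coordinating histidine nitrogens unprotonated, check the catalytic glutamate's protonation and include metal-binding ligand states. Then I'd regenerate the grids and redock each native inhibitor, looking for an RMSD under roughly 2 Å with correct coordination.

After that, I'd dock JMV2894 with and without a metal constraint, inspecting for a sensible oxygen or nitrogen donor roughly 2.0 to 2.5 Å from zinc, S1′ occupancy, backbone hydrogen bonds and low strain. I'd treat recurring poses as hypotheses for enzyme assays, without reading XP scores as affinities or as selectivity between the enzymes.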